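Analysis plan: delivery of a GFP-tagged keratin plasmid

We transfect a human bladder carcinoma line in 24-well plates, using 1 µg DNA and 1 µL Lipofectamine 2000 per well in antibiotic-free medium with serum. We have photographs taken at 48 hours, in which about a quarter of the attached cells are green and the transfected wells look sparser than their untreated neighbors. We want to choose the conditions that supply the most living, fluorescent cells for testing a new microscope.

**Rationale.** Much of the cell loss after lipofection can be caspase-dependent apoptosis, which serum and the omission of antibiotics do not directly block. A sensitive line can lose over half its cells, and scoring only attached cells conceals this. Our main intervention will be the pan-caspase inhibitor Q-VD-OPh, given before the complexes and left in. It can substantially raise both survival and the expressing fraction.

**Treatment.**

1. We will prepare a 50 mM stock in DMSO.
2. Twenty minutes before transfection, we will add it to complete medium at 100 µM. Stock volume equals final concentration times well volume divided by stock concentration, so 500 µL takes 1 µL.
3. We will add the complexes without changing the medium.
4. The inhibitor will remain until the 48-hour readout, including in any replacement medium. Wells kept longer will then be washed twice and given ordinary medium.

**Comparisons.** Because the best dose is unsettled, triplicate transfections will receive 0, 10, 30 or 100 µM, all at 0.2% DMSO. Untransfected wells will provide the baseline.

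**Primary outcome.** We will pool floating and attached cells from each well, count them, and measure dye exclusion and fluorescence.

Yield = total cells × viable fraction × GFP-positive fraction among viable cells.

**Mechanism.** In parallel wells, reduced PARP cleavage or fewer cells with sub-G1 DNA content will indicate that apoptosis was blocked.

**Decision.** If the inhibitor improves yield over DMSO, we will adopt the lowest fully effective dose. Evidence across cell lines is thin, and caspase-independent death would leave little to gain, so our own comparison will decide.

**Scope.** Rescued cells may remain stressed, so signaling observations will need caution. We will not use treated cultures to study apoptosis or other caspase-dependent processes, or assume that their long-term growth is normal.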